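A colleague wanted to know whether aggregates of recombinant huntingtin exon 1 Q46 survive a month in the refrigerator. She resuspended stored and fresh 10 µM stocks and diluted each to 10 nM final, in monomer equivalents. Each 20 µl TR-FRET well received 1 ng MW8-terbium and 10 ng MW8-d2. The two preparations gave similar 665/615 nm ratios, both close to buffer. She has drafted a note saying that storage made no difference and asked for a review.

The detail that stands out is 10 nM in an unwashed MW8/MW8 assay. This format detects aggregates only above roughly 40 nM and spans about two log units. Intact and destroyed samples would probably both read as blank, so their agreement says nothing about storage. Picomolar sensitivity belongs to the washed electrochemiluminescence format of the same pair.

She should repeat the measurement at several hundred nanomolar, as follows.

1. Scale the antibodies. Her amounts suit a 6 µl well. Multiplying by 20/6 gives about 3.3 ng MW8-terbium and 33 ng MW8-d2.
2. Dilute each resuspended stock only tenfold, in buffer containing albumin and Tween-20. Combine 10 µl with 10 µl antibody mix to give 500 nM final. Incubate for one hour at room temperature and read at 665 and 615 nm.
3. Before committing the stored samples, titrate fresh aggregates twofold from a few micromolar to about 20 nM. The detection limit is the concentration giving the blank mean plus three standard deviations. Choose a point high in the proportional region. A signal near blank calls for more sample, while a signal that rises on dilution suggests antigen excess.
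4. Leave room for losses. The starting concentration multiplied by the smallest fraction to be measured should be several times the limit. From 500 nM, a quarter remaining is 125 nM and should be measurable, whereas a twentieth is not.
5. Include uncleaved fusion protein and cleaved Q16 to check that the signal reflects aggregates.

If she cannot stay well above the limit, she should switch to electrochemiluminescence and dilute accordingly, since unaggregated controls begin to register there at about 1–20 nM.

The 40 nM figure rests on limited evidence and may shift with labeling, reader and aggregate structure, so her own titration should settle the final concentration.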